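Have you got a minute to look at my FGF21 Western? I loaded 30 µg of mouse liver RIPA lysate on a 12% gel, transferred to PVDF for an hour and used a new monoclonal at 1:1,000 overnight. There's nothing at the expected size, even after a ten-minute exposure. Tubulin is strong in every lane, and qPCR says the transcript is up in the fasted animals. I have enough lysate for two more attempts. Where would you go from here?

My best bet is that there is too little FGF21 in the lysate to see. Liver secretes it rapidly, so even a good transcript induction can leave little in the tissue. An unproven antibody comes next, followed by loss of this small protein, about 20 to 23 kDa, through the membrane. Strong tubulin doesn't exclude any of these.

Before using more lysate, check that the monoclonal recognises mouse FGF21 and is validated for Westerns. Then blot 10, 1, 0.1 and 0.01 ng of recombinant mouse FGF21 using your current method, with a second, 0.2 µm membrane behind the first. Check that the secondary matches the monoclonal's host, especially if your tubulin antibody is from another species. If even 10 ng is invisible on both membranes with the right secondary, change the primary. Substantial signal on the back membrane means you need a gentler transfer. If only the nanogram amounts show, the blot is probably too insensitive for liver.

If the standards look good, spend one attempt on your most strongly induced samples and a fed control. Load 60 to 80 µg, if that still leaves a reserve, on a 15% or gradient gel. Transfer to 0.2 µm PVDF in 20% methanol, cold, for about 45 minutes at 100 V in a wet tank. Use the primary at 1:500 overnight and a high-sensitivity ECL substrate, keeping a low recombinant standard a lane away from the samples. If the monoclonal is mouse, use an Fc-specific secondary, because endogenous light chain at 25 kDa can easily pass for your band.

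If that is blank too, put the remaining lysate into a mouse FGF21 ELISA, diluting the RIPA and checking spike recovery. In fact, if you have serum or plasma from these animals and simply need to show that fasting raises the protein, I'd go straight to an ELISA on that. Circulating FGF21 comes mainly from the liver, and it is the standard readout alongside your qPCR.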